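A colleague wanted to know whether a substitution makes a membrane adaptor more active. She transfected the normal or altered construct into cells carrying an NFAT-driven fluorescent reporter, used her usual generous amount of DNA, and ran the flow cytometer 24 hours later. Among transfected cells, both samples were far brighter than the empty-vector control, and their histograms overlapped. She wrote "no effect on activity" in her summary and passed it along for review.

Reporter output tracks a protein's activity only while the response has room to rise. This holds for fluorescence per cell just as it does for luciferase. After a day of overexpression, adaptors differing about threefold can reach the same ceiling, even though they act several steps from the promoter. Her conclusion is therefore premature, and lowering the detector gain would not remove a limit inside the cells.

She should sample at about 9 hours. That suggestion comes from limited luciferase evidence, and fluorescent proteins need time to mature, so she should move somewhat later if the cells are near background. Alternatively, she can keep her 24-hour slot and run doubling doses from about 6 ng per well of a 24-well plate, topping up with empty vector. One modest reduction may leave both samples saturated.

Wherever both responses are above background and still climbing, she should divide each median fluorescence by its matched control, take the altered-to-normal ratio, and confirm equal abundance by immunoblot. Her summary should state that time and dose.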